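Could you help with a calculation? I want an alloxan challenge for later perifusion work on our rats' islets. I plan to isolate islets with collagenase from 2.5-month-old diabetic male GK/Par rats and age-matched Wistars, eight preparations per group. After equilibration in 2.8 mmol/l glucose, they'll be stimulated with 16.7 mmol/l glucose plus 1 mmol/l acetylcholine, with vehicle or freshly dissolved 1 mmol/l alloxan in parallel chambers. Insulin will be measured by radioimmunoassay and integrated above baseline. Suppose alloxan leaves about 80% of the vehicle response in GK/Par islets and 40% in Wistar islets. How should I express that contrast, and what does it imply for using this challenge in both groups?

Express it as 20% inhibition in GK/Par islets against 60% in Wistar islets, a difference of 40 percentage points. Equivalently, GK/Par islets retain twice the fraction of their vehicle response. This means 1 mmol/l alloxan is a substantial challenge for your Wistar islets but only a mild one for your GK/Par islets.

For each preparation, divide the above-baseline insulin integral with alloxan by that from its parallel vehicle chamber. Then compare the eight ratios in each group, treating the preparation as the unit, and report the difference with its confidence interval. If the ratios are positive and skewed, analyse their logs and report the ratio of retained responses, here 0.8/0.4 = 2. Show the absolute integrals too, since GK/Par islets will probably secrete less with vehicle, and retaining a larger fraction needn't mean releasing more insulin.

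You might wonder whether the resistance comes from diabetes or from the GK/Par genetic background, since the two travel together in this comparison. That would matter if you were claiming that diabetes causes the protection. Here you are choosing a challenge for later work on these same two kinds of rat, and their islets will differ in sensitivity by the same amount whichever explanation is right. It changes neither the calculation nor the practical decision.

If your later question is how the groups respond to an identical exposure, keep 1 mmol/l in both, as it separates them well and leaves a measurable response in each. If you need equal functional impairment, for example to compare a protective treatment, run a concentration series and expect to need more alloxan for GK/Par or less for Wistar. Don't simply triple the concentration because the inhibition differs threefold, as the dose response is unlikely to be linear.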